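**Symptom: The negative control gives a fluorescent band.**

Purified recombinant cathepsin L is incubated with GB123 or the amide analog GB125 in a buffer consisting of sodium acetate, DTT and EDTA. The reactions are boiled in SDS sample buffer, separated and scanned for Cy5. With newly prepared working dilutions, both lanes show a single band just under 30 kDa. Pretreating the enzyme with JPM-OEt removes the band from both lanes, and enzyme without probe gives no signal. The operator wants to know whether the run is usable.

**Likely cause.** Active probe has probably entered the control through a mislabeled tube, a contaminated dilution or a pipetting error.

**Reasoning.** A band in the amide lane can be harmless when samples contain serum or BSA, because albumin holds non-quenched Cy5 probes without a warhead reaction and remains fluorescent near 66 kDa after SDS-PAGE. These reactions contain only purified enzyme in a simple buffer, so that explanation does not apply. The band also runs at the size of cathepsin L and disappears with inhibitor, as expected for labeling by an active probe. Treat this as an ordinary failed control.

**Remedy.** Discard both working dilutions and prepare new ones from the original stocks with clean tips. Repeat the reactions, leaving an empty lane between samples to exclude spillover. If GB125 still labels the enzyme, check the stock by LC-MS or replace it.

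**Acceptance.** Use the results once GB123 gives an inhibitor-sensitive band and the GB125 lane is essentially blank. Do not subtract the faulty control from the active lane, since that would remove real signal.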